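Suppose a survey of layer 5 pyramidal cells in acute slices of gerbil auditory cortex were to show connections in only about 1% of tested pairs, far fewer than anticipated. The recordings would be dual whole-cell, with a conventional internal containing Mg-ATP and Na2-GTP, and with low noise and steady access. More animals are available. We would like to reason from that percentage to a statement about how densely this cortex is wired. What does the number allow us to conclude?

Before concluding anything, compare your usual internal with one lacking both ATP and GTP, in slices from the same animals. The need for this follows from what a detected connection requires.

Two cells must be connected in the animal, their connection must survive slicing, and it must produce a detectable response during recording. Call the first probability c, the surviving fraction s, and the detectable fraction of survivors d. The observed rate is then c × s × d. Reading 1% as the wiring assumes that s and d are near one. Blaming severed axons assumes that the loss lies in s. Low noise justifies neither assumption, since a silent synapse gives a perfectly clean trace.

In acute rat CA3 slices, d depends strongly on the pipette solution. Under 1% of pyramidal pairs appear connected with the nucleotides, and about 4% without. That effect is not established for gerbil cortex, so you cannot borrow the ratio as a correction. You can, however, hold c and s alike on average while changing the solution. The ratio of the two observed rates then estimates the ratio of the two values of d.

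1. Prepare the standard internal and a version with both Mg-ATP and Na2-GTP omitted.
2. Alternate them between slices from each gerbil, keeping other conditions the same.
3. Test hundreds of pairs per solution, because at a few percent a hundred pairs yields only a handful of connections.
4. Watch for rundown, the gradual decline in responses that nucleotide-free solutions can cause.
5. Score responses blind to solution, and divide connections by pairs tested in each group.

A clearly higher rate without nucleotides indicates masking, in which case use that solution and give its rate as a lower bound. If the rates are similar, you still have only the product of three terms, so publish it as a detection rate, name the solution, and leave out the claim of sparse wiring.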